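In budding yeast carrying a chromosomal Ty1his3AI reporter, the apparent retromobility rate can be roughly sixfold lower in early stationary phase than in mid-exponential phase. The His+ fraction can also fall substantially when stationary cells are regrown overnight at 30°C. Growing cultures to saturation, or expecting regrowth at 30°C to preserve their frequency, can therefore change a result as much as a mutation does.

The cause isn't established. Cells in which Ty1 has moved may stop dividing or be outcompeted. Alternatively, some His+ colonies may arise from intermediates that complete insertion after plating, and these may be lost when Ty1 is inhibited. In any assay, a marker's frequency is a cumulative record only if the marker is stably inherited and marked cells grow and plate as well as the rest.

Under either explanation, compare cultures with matching growth histories:

1. Inoculate at 5,000 cells/mL and grow at 20°C.
2. Harvest in mid-exponential phase, at about two days in rich medium instead of four. This gives a higher apparent rate but fewer cells per mL. Do not assume that it is the true insertion rate.
3. Give slower strains longer to reach a similar density, which is a workable way to match doublings approximately.
4. Plate for His+ and viable counts as soon as you sample. This avoids the loss during overnight outgrowth.
5. Report harvest phase and doublings with each result.

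These effects occur with a single element in the BY4741/BY4742 background, and the regrowth loss is known for density-fractionated stationary cells. Their presence and size shouldn't be assumed in other backgrounds or with plasmid-borne or induced reporters. With a similar system, match phase and doublings and skip unnecessary outgrowth anyway, since this costs little.

If changing an established saturation protocol would be costly, or your conclusion depends on it, check your control and one key mutant or treatment. Measure His+ frequencies in replicate cultures in mid-exponential phase, at saturation, and after regrowing the saturated cultures overnight at 30°C.

Saturation or outgrowth is fine when you only need to recover His+ clones or show that an element moves. Stationary cultures, plated directly, are the right sample when that phase is your subject. Exact timing need not always matter either, since eight more hours of exponential growth in fresh YPD at 20°C leaves the frequency essentially unchanged in this background.

For a new quantitative assay, follow the steps above. For an established protocol that you have checked, keep it if frequencies hold or rise as expected. If they fall equally in control and test cultures, keep your relative comparisons but standardize harvest and outgrowth. If they fall unequally, plate directly after matched doublings and report each phase separately.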